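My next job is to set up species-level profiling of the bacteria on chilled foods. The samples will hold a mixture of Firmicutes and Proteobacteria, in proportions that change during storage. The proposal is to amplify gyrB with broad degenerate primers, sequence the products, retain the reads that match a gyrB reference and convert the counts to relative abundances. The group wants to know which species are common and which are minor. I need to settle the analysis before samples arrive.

A quick pass through that pipeline could report some of the commonest Firmicutes as minor members and inflate the Proteobacteria. The primers also pick up parE, which is very like gyrB in Firmicutes, and for several food taxa it provides the bulk of the reads. Filtering it out costs those taxa severalfold, costs others a little and costs the Proteobacteria nothing. Rescaling to 100% can't undo such uneven losses.

So my main task is to build a reference containing both genes, each entry tagged with its gene and species, and to assign everything against it before filtering. If anyone shows me a big block of reads that a gyrB-only search can't place, parE is the first thing I'll look for.

Then I'll tabulate parE / (gyrB + parE) by species. I expect large differences between species and fairly steady values for any one species across samples. If the share is next to nothing everywhere, I can stop and use gyrB.

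If it isn't, each species gets the sum of its gyrB and parE reads, divided by the sample's total for both genes. There is no halving for those that give two products. The Proteobacteria simply contribute their gyrB reads.

I mustn't assume that the fuller table is the more accurate one. Pooling follows broad trends in Firmicutes reasonably well, yet individual parE-rich taxa can stay far too low, Brochothrix sometimes by more than tenfold. I'll include a mock community of known composition and set both the pooled and gyrB-only profiles against it, one species at a time. Species-specific qPCR would also serve, once my proportions were multiplied by total bacterial load. Anything that stays severalfold off gets flagged as unreliable.

A change of primers, PCR conditions or Firmicutes community will mean redoing the shares and the control comparison. I'll make pooled counts the pipeline's default, and switch only if the controls favour gyrB alone.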